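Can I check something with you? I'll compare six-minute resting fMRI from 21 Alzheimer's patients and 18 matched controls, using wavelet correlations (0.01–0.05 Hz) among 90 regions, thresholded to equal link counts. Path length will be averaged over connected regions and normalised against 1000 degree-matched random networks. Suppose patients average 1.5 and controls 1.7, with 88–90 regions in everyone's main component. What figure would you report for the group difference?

I'd report a normalised path length 0.2 lower in patients, 1.5 against 1.7, which is about 12% below the control value.

The thing I'd pause over is the disconnected regions. Averaging only over connected pairs drops regions that were probably hard to reach, so a fragmented network can look artificially short, and that's the direction your patients go. But how much could it do here? Nobody loses more than two of 90 regions, which leaves at least 3,828 of the 4,005 pairs, or about 96%. Suppose the missing pairs would have had paths half as long again as the rest. Omitting them would lower the mean by roughly 2%, or 0.03 to 0.04 on your scale. Even that only becomes a group difference if every patient loses two regions and no control loses any. You'd need much heavier fragmentation to produce 0.2, so I'm happy with the metric.

Equal link counts also mean that the difference doesn't come from one group having denser graphs, and the random networks give each person a baseline suited to their own degree distribution. Since a value of 1 corresponds to that baseline, I'd describe the patients' path lengths as closer to those of random networks. Give the 0.2 with the link density you used, plus a confidence interval and permutation p-value calculated from the 39 individual values.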